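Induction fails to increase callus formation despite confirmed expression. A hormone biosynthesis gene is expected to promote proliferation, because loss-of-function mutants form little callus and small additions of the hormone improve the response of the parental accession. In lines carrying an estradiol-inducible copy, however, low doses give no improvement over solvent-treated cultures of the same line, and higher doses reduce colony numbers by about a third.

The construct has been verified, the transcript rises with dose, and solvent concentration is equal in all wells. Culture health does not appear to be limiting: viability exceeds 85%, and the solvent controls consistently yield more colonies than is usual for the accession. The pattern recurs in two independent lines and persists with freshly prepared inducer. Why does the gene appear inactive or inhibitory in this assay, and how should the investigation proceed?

The likeliest explanation is that the construct leaks enough to supply the benefit without estradiol. Your solvent controls already outperform the accession, so they may be near the hormone optimum, with induction pushing them past it. Comparing induced with solvent-treated cultures of the same line then hides the gain, and a drop of a third may only be a return to the parental level. Rising transcript does not exclude this, since even slight basal expression of a biosynthetic enzyme can matter.

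Less likely, estradiol itself inhibits division at high doses, which viability staining would miss. Alternatively, the enzyme may be short of substrate or accumulate an inhibitory intermediate, although neither readily explains the high baseline.

I would proceed in this order:

1. Culture the parent and both lines side by side, untreated, with solvent, and across the estradiol series. Include an empty-vector line if available, match plating density, and use three independent preparations. Judge each line against the identically treated parent at every dose, including zero. Higher yields in uninduced transgenics support leakage, while inhibition of the parent implicates estradiol and calls for lower doses. If the parent yields equally well, the high baseline probably reflects the solvent or current culture conditions.
2. Measure transgene-specific and total transcript in uninduced cultures against the parent, including controls without reverse transcriptase. Measure the hormone too, if possible. If it fails to rise on induction, check the protein and precursor supply.
3. Titrate the hormone into the parent and uninduced lines, in roughly threefold steps spanning the helpful dose and well beyond it. Overshoot predicts that the parent improves and then declines, whereas the transgenics gain little and decline sooner.
4. If the medium contains that hormone or an analogue, repeat induction at half, quarter and zero strength. Also try a 24 to 48 hour estradiol pulse. Either may reveal a benefit that continuous excess conceals. A low dose just before the first divisions can also work better than one at plating, but the best time may vary with gene and culture, so test both.

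If basal activity remains too high, screen for lines that match the parent when uninduced, or put the construct into the loss-of-function mutant and select lines that form little callus until induced. That gives the clearest test of whether the gene promotes proliferation.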